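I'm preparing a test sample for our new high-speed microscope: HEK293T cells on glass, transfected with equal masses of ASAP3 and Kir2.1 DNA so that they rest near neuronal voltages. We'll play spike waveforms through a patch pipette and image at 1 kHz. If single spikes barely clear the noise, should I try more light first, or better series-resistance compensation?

Both options assume that your test object has its usual sensitivity, although you've added a second component to it. Anything that acts on a reference sample's reporter changes the standard, and the shortfall then gets charged to the instrument.

In your sample that component is Kir2.1, and you could end up rejecting a sound microscope. At those DNA amounts it takes away about half of ASAP3's full response and pushes the midpoint positive, probably by associating with the sensor. More light won't restore the fractional change. Nor will compensation, because a channel that passes no ions suppresses just as much.

So try removing Kir2.1 first, and let the pipette hold the baseline. Step cells with and without it from −120 to +80 mV, normalize to −120 mV, and compare the total fluorescence changes. If you also need unpatched cells to rest negative, try chicken Kir2.2, adjust its DNA against measured resting potential, and check it the same way. Judge the microscope on the cells carrying ASAP3 alone.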